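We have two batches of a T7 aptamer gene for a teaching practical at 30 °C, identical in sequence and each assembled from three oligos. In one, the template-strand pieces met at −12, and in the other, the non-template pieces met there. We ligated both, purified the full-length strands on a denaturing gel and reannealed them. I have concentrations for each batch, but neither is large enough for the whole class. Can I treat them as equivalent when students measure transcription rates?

The usual approach is to treat genes of identical sequence as interchangeable, and its flaw is that sequence alone does not reveal a break in the backbone. That matters when an unligated junction remains at −12. A non-template nick there roughly doubles response times at 30 °C, while a template nick behaves much like an intact promoter.

Your junctions were ligated, however, and denaturing purification separated the full-length strands from leftover pieces. Both batches therefore contain the same continuous duplex. The position of the former junction has no bearing on transcription, so go ahead and treat them as equivalent.

Dilute both to the same DNA concentration in the same buffer, and use a common mix of polymerase, nucleotides and dye. As with any new preparation, run a few wells of each beside a no-DNA blank, and compare the early linear slopes. If they agree within replicate scatter, pool the batches and distribute aliquots. If they differ, check concentration, reannealing and carryover from the gel. You need no redesign or strand-specific correction.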